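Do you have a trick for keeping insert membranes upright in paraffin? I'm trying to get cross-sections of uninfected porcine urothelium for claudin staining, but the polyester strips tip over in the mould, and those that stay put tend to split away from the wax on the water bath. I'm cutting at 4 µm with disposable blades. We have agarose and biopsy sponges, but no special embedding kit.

Yes, set the strips in agarose before processing. That gives you a block that stands up by itself and supports both faces of the membrane.

1. Fix the membrane in its insert, for a few hours or overnight in neutral buffered formalin, then rinse in PBS. Cut it out and slice it into 3 to 4 mm strips, pressing straight down with a fresh blade so you don't drag the cells.

2. Make 2 to 3% standard agarose in water or PBS and cool it to about 50 °C. Pour a thin bed, let it barely set, lay the blotted but moist strips flat and parallel, and cover them promptly so the layers bond.

3. Chill for ten minutes and trim to a block about 3 to 4 mm thick. Cut squarely across the strips to expose their edges, and ink the opposite face for orientation.

4. Process between damp biopsy sponges on an overnight schedule, because short cycles can leave agarose wet, which makes it shrink. Embed with the cut face down.

5. Chill the block on ice and use a fresh stretch of blade. Start with the membrane line roughly perpendicular to the edge, so the blade enters at one end, and rotate towards 45 degrees if it snags.

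6. Float at 38 to 40 °C and collect on charged slides as soon as the wrinkles relax. Wax expands on the bath while polyester barely does, so long, warm floats pull them apart. Drain, dry overnight at 37 °C and bake for an hour at 60 °C.

Look at the dry ribbon if splitting continues. A gap already there suggests a blunt blade or poor infiltration, so change the blade, try 5 µm and lengthen the wax steps. A gap appearing on the water calls for a cooler, shorter float.

For the claudins, retrieve in a 95 °C water bath for about 20 minutes, since vigorous boiling lifts membranes.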